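It is easy to mistake a walled mass in bird tissue for a single giant parasite. Sometimes it is a blood vessel filled with many small ones, and the giant stage is overcounted while the blockage goes unnoticed.

Similarly, software may report biofilm in bacteria unable to make its matrix. When viruses burst some cells, others clump, and every dark patch gets scored. Both errors come from letting appearance stand for composition.

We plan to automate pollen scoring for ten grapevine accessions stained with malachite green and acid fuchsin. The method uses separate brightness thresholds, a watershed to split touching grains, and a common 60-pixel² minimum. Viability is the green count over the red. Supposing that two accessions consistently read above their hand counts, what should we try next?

This method also identifies objects by outline, so look for something extra being counted.

| Target | Mimic |
|---|---|
| Giant parasite | Packed vessel |
| Biofilm | Cell clump |
| Viable grain | Small fuchsin-stained blob |

The blobs, probably extruded cytoplasm, occur in some genotypes and enter only the green count, making those accessions look too viable.

Bacterial clumps can be excluded for being too large, but blobs need a lower size limit. Raising it in both channels would discard aborted grains and inflate viability again. Confirm blobs in the raw images, keep red's minimum below the aborted grains, and lift only green's, to just under the smallest viable grain across accessions. Then repeat each hand comparison.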